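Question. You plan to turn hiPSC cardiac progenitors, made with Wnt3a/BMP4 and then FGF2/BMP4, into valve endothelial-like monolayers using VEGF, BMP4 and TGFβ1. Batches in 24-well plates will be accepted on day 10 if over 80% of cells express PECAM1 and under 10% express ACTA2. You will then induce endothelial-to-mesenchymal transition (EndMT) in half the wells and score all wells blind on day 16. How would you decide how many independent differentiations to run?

Model answer. Sample size depends on the gap between groups, and here an early inspection vouches for controls needed six days later. Early signs overstate success whenever something can still fail afterwards. Malaria cysts in a mosquito's gut, for instance, overpredict infectiousness in the heat, when many infections never reach the salivary glands.

Day-10 staining is our gut count, and remaining endothelial is the untested step. If controls turn mesenchymal, induction will look weak, and a calculation using the day-10 baseline will call for too few replicates.

Cells specified with these three factors can stain cleanly yet drift by day 16, probably because BMP4 and TGFβ1 promote EndMT. I would instead specify them from day 4 with 100 ng/mL VEGF alone in E6, continuing that dose in controls. Since results and drift timing vary between labs, I would first compare day-10 cells with both day-16 groups, checking that controls retain cobblestone shape, PECAM1 and nuclear NFATC1. I would then calculate replicates from the day-16 difference and its variation between differentiations.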